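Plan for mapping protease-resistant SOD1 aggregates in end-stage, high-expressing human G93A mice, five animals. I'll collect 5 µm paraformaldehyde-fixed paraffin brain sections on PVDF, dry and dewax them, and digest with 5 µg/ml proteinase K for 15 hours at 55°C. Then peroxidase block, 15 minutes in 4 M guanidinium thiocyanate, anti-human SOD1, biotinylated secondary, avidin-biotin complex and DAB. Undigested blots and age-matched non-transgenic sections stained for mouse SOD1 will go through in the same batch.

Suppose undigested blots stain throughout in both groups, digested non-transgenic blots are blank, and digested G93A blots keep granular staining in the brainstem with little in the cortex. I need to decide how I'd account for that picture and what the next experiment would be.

Staining after digestion marks SOD1 epitopes that survived proteinase K, so the main question is why they survived. Folded SOD1 is itself unusually protease resistant, and these mice contain far more of it than the controls, which are also stained for a different species' protein. Incomplete digestion could therefore distinguish the groups without any aggregation. However, the G93A cortex also expresses abundant human SOD1 and largely clears on the same membrane. Leftover soluble protein should broadly follow the undigested pattern, whereas this signal is granular and concentrated in a region affected by the disease. That makes abundance alone an unlikely explanation.

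Endogenous biotin or peroxidase could also produce DAB deposits, but the blank digested controls argue against appreciable detection background.

The best account is that protease-resistant, most likely aggregated, human SOD1 accumulates preferentially in the brainstem at end stage. This does not establish amyloid structure, seeding or toxicity. The next experiment should be an age series from young presymptomatic to end-stage G93A mice, including spinal cord, alongside expression-matched wild-type human SOD1 transgenics stained with the same antibody. Deposits should increase with age and be much scarcer in the wild-type transgenics. Measuring detergent-insoluble SOD1 in unfixed brainstem and cortex would independently confirm aggregation.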